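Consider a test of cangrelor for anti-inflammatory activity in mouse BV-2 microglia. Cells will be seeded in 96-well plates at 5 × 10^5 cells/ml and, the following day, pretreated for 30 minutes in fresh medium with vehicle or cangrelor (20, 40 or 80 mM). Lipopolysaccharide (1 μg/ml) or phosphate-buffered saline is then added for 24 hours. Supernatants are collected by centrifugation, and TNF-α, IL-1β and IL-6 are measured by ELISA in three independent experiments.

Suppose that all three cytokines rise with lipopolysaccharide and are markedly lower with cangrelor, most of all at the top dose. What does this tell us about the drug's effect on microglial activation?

Let's follow a cytokine molecule to the ELISA. A living cell has to sense lipopolysaccharide, transcribe the gene, make the protein and release it. We then spin away the cells and debris and measure what is left in the liquid. The final number is roughly the number of working cells multiplied by the output of each, and nothing here separates those two terms.

So could we be losing working cells? We would need to lose a large share to explain a marked fall, so let's look at the dose. Cangrelor blocks P2Y12 at nanomolar concentrations, and 20–80 mM is around a million times higher. As the usual tetrasodium salt, at about 860 g/mol, that is roughly 17–69 mg/ml. With up to five particles per formula unit, we add roughly 100–400 mOsm to medium that starts near 300. Its phosphate and phosphonate chain will also bind much of the medium's one or two millimolar calcium and magnesium. An ordinary vehicle control matches neither change.

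Over 24 hours, we should expect shrinkage, stalled protein synthesis, detachment and substantial death, worst at the top dose. Those cells never make their cytokine, and centrifugation discards the evidence. All three readouts would fall together in dose order, just as described. Carried-over drug might also disturb antibody binding in the ELISA, but dilution and washing make that a secondary concern.

We therefore can't read this as suppression of microglial activation. At the stated doses, osmotic stress and cytotoxicity are the likeliest explanation. We should first check whether mM was written for µM, then repeat across a nanomolar to micromolar range, with live-cell counts and LDH release measured with and without lipopolysaccharide. Lower cytokine output per viable cell, at doses that leave the cells healthy, would support an anti-inflammatory effect.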